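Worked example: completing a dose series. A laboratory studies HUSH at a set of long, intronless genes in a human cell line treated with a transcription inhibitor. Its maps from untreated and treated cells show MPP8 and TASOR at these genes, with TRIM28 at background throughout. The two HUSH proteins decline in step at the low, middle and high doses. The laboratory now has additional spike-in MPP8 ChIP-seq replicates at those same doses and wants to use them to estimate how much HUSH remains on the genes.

The informative detail is that TRIM28 is at background on these genes, both before and after treatment. MPP8 becomes a misleading guide where it also binds independently of HUSH, most notably at TRIM28-bound LTR elements. At such sites it can accumulate while the complex is lost, so TASOR must be measured in every condition and the results separated by TRIM28 occupancy. Here the alternative partner is missing, and TASOR already tracks MPP8 across the doses in question. MPP8 is therefore a reasonable proxy, and the ordinary analysis applies.

Count MPP8 reads over the same intervals in every sample, scale them by the spike-in, and account for background. For each gene and dose, calculate log2(treated/untreated), then summarize across replicates with a confidence interval. A value of −1 corresponds to about half the starting signal, and −2 to about a quarter. Plot these values against dose and report them as the decline in HUSH occupancy at this gene set. No further immunoprecipitations are needed to interpret the new replicates.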